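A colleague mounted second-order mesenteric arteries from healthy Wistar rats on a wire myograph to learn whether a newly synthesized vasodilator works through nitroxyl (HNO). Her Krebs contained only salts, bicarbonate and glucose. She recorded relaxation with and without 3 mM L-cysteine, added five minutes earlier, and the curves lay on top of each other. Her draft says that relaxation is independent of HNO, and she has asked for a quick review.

Most people would first check the cysteine dose and timing, find both reasonable, and approve the sentence. Yet without a chelator, that same treatment can leave even the HNO donor Angeli's salt uninhibited in these arteries. EDTA restores the effect. Her draft should give the buffer composition and call the result inconclusive.

She should repeat the experiment with about 26 µM EDTA throughout, running Angeli's salt beside her compound and keeping her cysteine schedule. Evidence for this fix comes from a single donor, so the control must confirm that it works in her baths. Success in diseased vessels would be no substitute.

She should then report, with confidence intervals, the change in maximum and ΔpEC50 (control minus cysteine, giving a fold shift of 10^ΔpEC50). A lower maximum and a rightward shift each count as inhibition.

Her data argue against extracellular HNO only if Angeli's salt is inhibited while her compound is spared. Inhibition of both supports HNO without proving it, and inhibition of neither means a failed assay.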